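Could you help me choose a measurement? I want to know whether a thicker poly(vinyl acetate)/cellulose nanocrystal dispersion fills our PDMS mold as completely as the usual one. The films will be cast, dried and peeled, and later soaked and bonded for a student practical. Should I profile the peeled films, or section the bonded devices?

Reading an unfinished structure does call for thought, because a good start exaggerates success if later steps can fail. In Hydra, gadolinium multiplies the cups that cells drink with, without detectably adding filled vesicles.

Your grooves are a similar intermediate. Soaking and bonding leave cast channels with only about 25–50% of their depth, unless the dried film is first pressed on its mold at 90 °C for an hour.

The students' channels may well flatten, but that cannot change how completely the dispersion filled the mold beforehand. Sections would only mix filling with later deformation. Profile several freshly peeled films from each dispersion at matching positions, and compare their depths with the ridge height.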